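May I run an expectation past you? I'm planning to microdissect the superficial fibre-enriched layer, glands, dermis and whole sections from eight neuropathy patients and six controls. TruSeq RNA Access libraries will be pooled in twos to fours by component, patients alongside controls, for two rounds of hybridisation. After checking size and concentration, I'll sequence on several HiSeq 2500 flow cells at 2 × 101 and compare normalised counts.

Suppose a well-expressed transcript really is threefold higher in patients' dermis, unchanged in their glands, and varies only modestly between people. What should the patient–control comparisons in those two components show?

Let's follow the transcript from the tissue, where we start with three parts in patient dermis for every one in controls. Dissection could carry some dermis into the glands, but if that supplied, say, 5% of the transcript in control glands, we would see only about 1.1-fold there. Glands are much richer in RNA than the surrounding dermis, so carry-over should be small.

Extraction, reverse transcription and ligation leave plenty behind, but in similar proportions for both groups. At capture, we might worry that a well-expressed transcript saturates its probes. However, probes are normally in excess, and patient and control fragments compete in the same tube, so even limiting probes would largely preserve their ratio through both rounds.

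Next we lose some reads to poor base calls, which could vary by flow cell or component. To erase the effect, we would have to lose about two-thirds of this transcript's reads specifically in patients. Quality differences typically cost a few percent across transcripts, normalisation removes overall depth, and pooled patients and controls share their runs.

We should therefore see roughly threefold higher normalised counts in patient dermis, about 1.6 in log2 units and clearly detectable with eight versus six people, and a ratio near one in glands.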